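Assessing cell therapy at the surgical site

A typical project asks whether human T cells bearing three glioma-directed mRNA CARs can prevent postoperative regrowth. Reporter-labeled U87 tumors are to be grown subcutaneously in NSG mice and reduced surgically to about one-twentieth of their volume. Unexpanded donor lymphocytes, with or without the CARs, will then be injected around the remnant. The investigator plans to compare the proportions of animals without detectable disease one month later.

Taken at face value, this comparison can make an active CAR appear worthless. Unexpanded T cells alone eradicate most or all such remnants, leaving the CAR almost nothing to improve.

Activate and expand both preparations for about five days, introducing mRNA the day before administration. Because approximately half of expanded controls still reach remission, measure before their regressions begin, around day 8. Start with one dose at surgery (day 0) and another on day 5. Make repeated log bioluminescence during days 2–8, relative to same-donor mock cells, the main comparison, and follow every animal afterward for relapse or delayed response.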